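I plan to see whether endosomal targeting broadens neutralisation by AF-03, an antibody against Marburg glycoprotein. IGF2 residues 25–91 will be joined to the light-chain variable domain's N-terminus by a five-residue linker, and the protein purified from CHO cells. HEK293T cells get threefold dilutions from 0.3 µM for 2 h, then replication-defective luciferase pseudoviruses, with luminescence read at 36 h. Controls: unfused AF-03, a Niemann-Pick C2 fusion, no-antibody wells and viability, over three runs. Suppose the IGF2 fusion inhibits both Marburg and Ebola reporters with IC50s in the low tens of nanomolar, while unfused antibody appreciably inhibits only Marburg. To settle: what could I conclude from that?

Let's start with what the fusion should do. Residues 25–91 are mature IGF2, which binds the cation-independent mannose-6-phosphate receptor and can carry an antibody into late endosomes. There, cathepsins trim Ebola glycoprotein and uncover a conserved receptor-binding region that is more accessible on Marburg to begin with. An antibody could therefore miss Ebola outside the cell yet block it inside, and two hours is a reasonable time for loading that compartment.

We might worry that IGF2, on a short linker beside the binding site, obstructs recognition. To spoil the experiment, that would have to remove most binding, yet we still see inhibition of both reporters in the low tens of nanomolar. Some affinity loss is possible and would affect a potency ranking against unfused AF-03, but it would work against the gain in Ebola activity and could not readily explain it.

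Could IGF2 itself lower the signal, through signalling or altered trafficking? It would have to suppress luciferase substantially at these concentrations. Its receptor is not the essential filovirus entry receptor, growth signalling is unlikely to shut down reporter expression, and our viability control would expose cell loss. Ebola inhibition by the NPC2 fusion would make this explanation less likely still, since a different tag would give the same gain. An irrelevant antibody bearing IGF2 would test it directly.

So, with viability intact, we can conclude that IGF2 fusion broadens AF-03's neutralisation to Ebola pseudovirus while retaining Marburg activity in HEK293T cells. That supports the endosomal targeting idea. The route itself remains an inference until we show that activity depends on the receptor, and the result does not yet establish activity against authentic viruses or protection in animals.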